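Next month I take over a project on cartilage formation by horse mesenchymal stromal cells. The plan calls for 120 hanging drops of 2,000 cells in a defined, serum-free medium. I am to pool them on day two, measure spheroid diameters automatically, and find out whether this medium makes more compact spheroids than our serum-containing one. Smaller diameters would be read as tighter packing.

A smaller diameter only suggests tighter packing if the spheroids contain comparable numbers of cells. That assumes each drop makes one spheroid in both media. Mouse embryonic stem cells break this assumption: they give one in serum with LIF, but several of mixed sizes in serum-free N2B27. Horse cells at our density may behave differently, but it is worth a look.

The error could be large. Sharing the same volume among k equal spheres multiplies diameter by k^(-1/3), so just two per drop would look about a fifth narrower with no extra compaction.

I therefore need photographs of about ten intact drops per medium at 48 hours, with counts and diameters, and a size filter that spares small spheroids. Single spheroids throughout would let the plan stand. Otherwise I will report counts per drop and the entire distribution, and try non-adherent, round-bottomed wells, verifying that they give one each with our cells.

Nothing gets pooled until I have counted what is hanging from those lids.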